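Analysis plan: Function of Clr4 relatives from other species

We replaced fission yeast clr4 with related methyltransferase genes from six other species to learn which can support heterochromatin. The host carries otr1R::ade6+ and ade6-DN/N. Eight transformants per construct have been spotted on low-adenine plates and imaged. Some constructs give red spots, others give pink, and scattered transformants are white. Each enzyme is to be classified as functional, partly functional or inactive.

The reference for zero activity will be clr4∆ made in this host. A scale ending at white would misclassify dead enzymes as partly functional, because clr4∆ stays distinctly pink with ade6-DN/N, although it approaches white with ade6-m210.

All transformants will be respotted between the unmodified host and that reference, then read on the same day. Spots as red as the host will be provisionally called functional, those between the controls partly functional, and those matching the pink reference inactive.

Spots whiter than the reference will be flagged and left off the scale, since an enzyme cannot supply less activity than a deletion. Possible explanations include secondary chaperone or transcription defects and silencing of a pigment gene such as ade5. We will quantify their reporter transcript by RT-qPCR and compare them with sibling transformants.

Support for these shade assignments is qualitative and varies among labs. We will therefore verify each category by H3K9me2 ChIP, normalized to act1. A final call of inactive will require background signal at both dg and tlh.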